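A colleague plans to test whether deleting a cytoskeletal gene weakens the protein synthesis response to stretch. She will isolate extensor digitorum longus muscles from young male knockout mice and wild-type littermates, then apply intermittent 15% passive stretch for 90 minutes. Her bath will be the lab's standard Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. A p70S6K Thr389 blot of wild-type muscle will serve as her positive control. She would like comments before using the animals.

The most important revision is to replace the buffer with high-glucose DMEM. In the proposed bath, stretch activates mTOR signaling in normal muscle without measurably raising synthesis, even with the supplements. Her positive control could therefore look excellent while the wild types offer no synthesis response for the deletion to weaken. She might then dismiss a gene that matters.

In DMEM, the same stretch raises both phosphorylation and synthesis. A missing ingredient in the buffer is one untested explanation, and a rise obscured by variability is another. The change of medium works either way.

She should keep the DMEM at 37 °C, bubble it with 95% O₂ and 5% CO₂, and renew it at 30-minute intervals. From each mouse, one muscle should be stretched while the other rests in the same medium. Both should receive ³H-phenylalanine during the final half hour. She should then isolate the protein, wash away unincorporated label, and express the counts per milligram of protein. The comparison between genotypes is the size of the increase over the resting muscle.

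Her positive control should be increased incorporation in stretched wild-type muscle. Any blots should come from muscles incubated in DMEM, so that signaling and synthesis describe the same conditions.

If she has a strong reason to retain the buffer, she should first run stretched and rested pairs from several wild types in it, alongside DMEM pairs with matching total phenylalanine and tracer. A clear increase in buffer justifies keeping it. An increase confined to DMEM calls for switching and repeating the signaling controls, although a small pilot can overlook a true response in buffer. No increase in either is inconclusive and calls for a look at stretch delivery, viability, labeling and sample size.

With only a blot to support the buffer, she should run the study in DMEM.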